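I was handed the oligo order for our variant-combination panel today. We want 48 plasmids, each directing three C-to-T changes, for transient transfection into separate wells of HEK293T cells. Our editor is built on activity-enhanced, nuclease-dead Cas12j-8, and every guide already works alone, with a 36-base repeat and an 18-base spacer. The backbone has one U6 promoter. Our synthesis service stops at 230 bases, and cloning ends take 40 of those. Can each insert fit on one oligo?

It can, provided I leave out tRNAs and ribozymes. My instinct was to include them, since Cas12j processes arrays in vitro with the RuvC site that we have disabled. In these cells, though, this editor works about as well from three plain repeat-spacer units as from single guides, and editing reportedly survives without a 3′ HDV ribozyme.

So each oligo gets three such units and a terminator. Allowing seven bases for initiation and termination, I need 3 × (36 + 18) + 7 + 40 = 209 bases. Two tRNAs would push that to about 350.

The evidence is narrow, so I'll pilot a few combinations against their single guides and the matching three-plasmid mixtures, holding editor and total guide DNA fixed. I'll divide array editing by control editing at each target base. If the arrays match the mixtures within replicate scatter, I'll order the rest. If both lag the singles, I'll suspect dose or competition. Where only an array lags, I'll try reordering, a terminal repeat or a 3′ ribozyme before paying for internal tRNAs.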